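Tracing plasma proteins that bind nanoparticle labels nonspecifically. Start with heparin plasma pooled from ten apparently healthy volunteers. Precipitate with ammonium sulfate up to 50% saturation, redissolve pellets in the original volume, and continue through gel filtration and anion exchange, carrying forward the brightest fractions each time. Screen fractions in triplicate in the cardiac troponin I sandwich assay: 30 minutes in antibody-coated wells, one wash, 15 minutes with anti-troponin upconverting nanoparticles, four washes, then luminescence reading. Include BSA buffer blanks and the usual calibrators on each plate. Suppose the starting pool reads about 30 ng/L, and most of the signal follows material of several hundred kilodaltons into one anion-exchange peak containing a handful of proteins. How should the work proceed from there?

Before naming anything in that peak, I want to know whether I could have purified real troponin, since the screen is a troponin assay. Healthy donors usually carry a few ng/L, so genuine analyte would have to be roughly ten times its expected level to explain this pool. The size is also wrong, because troponin I is about 24 kDa and its ternary complex about 80 kDa. Antibody-bound macrotroponin could run larger, but a single affected donor would need nearly 300 ng/L to supply the pool's signal. That is possible but unlikely, and the specificity controls below would reveal it. A large plasma protein sticking to the well and then catching particles fits much better.

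I also wonder whether the visible proteins include the culprit. A signal this small could come from a minor component travelling with abundant neighbours. That doesn't undermine the fractionation, but it means the identifications will be candidates until tested.

So I would carry on, analysing the peak and its inactive neighbouring fractions by SDS-PAGE and LC-MS/MS and looking for proteins whose abundance follows the signal. Large, multivalent proteins such as C1q, fibrinogen, fibronectin or IgM would be plausible. Alongside that, I would test the peak with particles carrying an irrelevant antibody, with antibody-free particles, and with irrelevant capture antibody. Signal that persists without troponin recognition confirms nonspecific binding, and the pattern shows whether the particle coating or the antibodies are involved.

Then I would add each purified candidate to BSA buffer at plasma concentrations, deplete it from the original pool, and add it back. The responsible protein should create, remove and restore the signal, respectively. Finally, I would choose a blocker or coating change against that interaction and check that it lowers the pool's reading while preserving recovery of spiked troponin.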